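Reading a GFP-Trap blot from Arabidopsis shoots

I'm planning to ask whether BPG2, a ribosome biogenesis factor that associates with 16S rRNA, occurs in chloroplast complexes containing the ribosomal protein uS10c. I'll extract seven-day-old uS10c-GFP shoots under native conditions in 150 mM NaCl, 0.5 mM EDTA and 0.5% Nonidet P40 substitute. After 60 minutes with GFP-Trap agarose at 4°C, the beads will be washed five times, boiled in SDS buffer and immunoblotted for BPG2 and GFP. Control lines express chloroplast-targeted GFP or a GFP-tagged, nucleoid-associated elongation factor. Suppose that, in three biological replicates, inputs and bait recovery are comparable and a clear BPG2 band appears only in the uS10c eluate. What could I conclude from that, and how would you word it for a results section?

You could conclude that BPG2 occurs in complexes containing uS10c. I would write: "BPG2 co-immunoprecipitated with uS10c-GFP from native shoot extracts, but was not detected with chloroplast-targeted GFP or the GFP-tagged elongation factor, despite comparable inputs and bait recovery (three biological replicates). These results indicate that BPG2 associates with uS10c-containing chloroplast complexes."

The GFP control argues against binding to the tag or beads, and the elongation factor control argues against general recovery of nucleoid material. Comparable inputs and bait recovery mean that unequal loading does not explain the difference.

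The two proteins could well be held together by 16S rRNA, without touching each other. That would still answer your question, because an assembling or mature 30S subunit carrying both is exactly the kind of complex you are looking for. RNA bridging would matter only for a claim of direct binding, which this wording does not make, so you do not need an RNase experiment to support it.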